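Moving liquid can carry loosely bound material from one test site to the next. On printed gene-delivery arrays, each dried island of vector should deliver one construct to the cells that settle there. Rinsing, though intended to clean the array, can increase cross-contamination, possibly by sweeping vector or cells between islands. Any assay that identifies samples by position is open to such mixing.

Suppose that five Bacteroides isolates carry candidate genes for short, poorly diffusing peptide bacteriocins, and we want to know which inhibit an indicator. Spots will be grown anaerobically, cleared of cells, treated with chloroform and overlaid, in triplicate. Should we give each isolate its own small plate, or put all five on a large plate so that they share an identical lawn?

The shared plate exposes several surface deposits to a single flow. Footprints take the place of islands, peptide of vector, and top agar of the rinse, so an inactive isolate could appear positive. Array users can skip their rinse, but this assay needs its overlay.

Use separate plates. Some Bacteroides peptides produce irregular streaks and outlying patches, probably because pouring moves them, and no safe distance between spots is established. Such clearing can be true activity even though its position identifies no producer. Mark each footprint, pour without needless swirling, and examine the whole lawn against a producer-free control. Require inhibition to repeat across replicates, without expecting the same shape twice.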